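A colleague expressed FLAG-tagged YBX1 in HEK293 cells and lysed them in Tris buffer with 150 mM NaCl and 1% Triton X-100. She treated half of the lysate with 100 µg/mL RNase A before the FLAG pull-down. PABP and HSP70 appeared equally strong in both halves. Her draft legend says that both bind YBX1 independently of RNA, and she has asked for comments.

Most people would confirm this by adding more RNase to the same buffer. That leaves the main doubt unresolved, because tightly packed mRNA-protein particles may keep their RNA out of the enzyme's reach at 150 mM NaCl. She needs to raise the salt while the enzyme is working.

I would dispense six 900 µL aliquots and add 3, 63 or 93 µL of 5 M NaCl to two apiece. At a final 1 mL, these give 150, 450 and 600 mM. One tube per pair receives RNase A at 100 µg/mL, while its mate receives buffer and reveals what salt alone does. After matched incubations and pull-downs, she should divide partner/YBX1 in each digest by partner/YBX1 in its mate.

If that value drops only at high salt, with the control band intact, the legend should report a protected RNA bridge. If it stays near one, she can suggest a protein-mediated association. Persistent PABP also needs an RNase I test, since RNase A cleaves poly(A) poorly. How often protection occurs is unknown, so either outcome is possible.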